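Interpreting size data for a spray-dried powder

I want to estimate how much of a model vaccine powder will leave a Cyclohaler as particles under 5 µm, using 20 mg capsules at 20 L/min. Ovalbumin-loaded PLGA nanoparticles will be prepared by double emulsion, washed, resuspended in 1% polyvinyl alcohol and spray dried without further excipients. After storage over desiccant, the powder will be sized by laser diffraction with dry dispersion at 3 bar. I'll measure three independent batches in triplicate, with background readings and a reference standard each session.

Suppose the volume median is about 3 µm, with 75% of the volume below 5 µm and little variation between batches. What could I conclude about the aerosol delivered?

If the delivered aerosol proved much poorer than these figures suggest, the controls would have given no warning. Backgrounds and a reference standard verify the optics, and agreement between batches shows reproducible manufacture. None tests whether the powder is dispersed in the sizer as it would be in the inhaler.

That step differs enormously. The sizer uses a jet driven by 3 bar, or 300 kPa. A Cyclohaler is a low-resistance device, needing roughly 100 L/min to develop a 4 kPa pressure drop. Since the drop scales with flow squared, 20 L/min gives only about 0.15 kPa. These pressures are not direct measures of stress on a particle, but a gap of roughly two thousandfold means that agglomerates broken by the sizer can easily survive the inhaler. The mismatch would be harmless only for an exceptionally dispersible powder. Particles of 3 µm are ordinarily cohesive, and these have a polyvinyl alcohol surface with no carrier or dispersing aid such as leucine. A large overestimate is therefore likely.

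Emission is a second loss. At 20 L/min the capsule may spin and empty poorly, leaving a substantial share of the 20 mg in the capsule and device, which the sizer cannot register. Diffraction also reports geometric rather than aerodynamic diameter, but for particles near unit density that correction is comparatively small.

The data show only that the powder can reproducibly be dispersed to about 3 µm under strong shear. They do not show that 75%, or 15 mg per capsule, will emerge below 5 µm. The true amount will probably be much lower, with much of the powder retained or emitted as agglomerates. Obtaining the figure requires firing capsules from the Cyclohaler into a cascade impactor with coated stages and cut-offs established for 20 L/min, then assaying capsule, device, throat and stages. Repeating at higher flow would show how much of the shortfall comes from the weak airflow.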